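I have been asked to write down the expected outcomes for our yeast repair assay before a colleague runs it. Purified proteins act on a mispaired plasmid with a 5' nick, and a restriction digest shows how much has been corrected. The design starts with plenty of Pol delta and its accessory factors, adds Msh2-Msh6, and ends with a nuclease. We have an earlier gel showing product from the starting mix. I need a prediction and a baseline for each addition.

I must first divide moles of Msh2-Msh6 by moles of PCNA trimer, because that decides the middle prediction. Near 1.3, I should write "almost no product." Somewhat below one, I expect partial inhibition. Those guides come from a CC substrate under particular conditions, so we should titrate.

Simply copying the starting yield into that row would be wrong. The starting product arises by Pol delta strand displacement, which Msh2-Msh6 suppresses through its PCNA interaction, even without binding the mispair. Adding Exo1 or Rad27 should then restore yield, though not necessarily to its original level.

The bands should change too. I expect one slow, flap-bearing fragment from the starting mix and two correctly sized fragments from complete repair, so we will tabulate total cutting and mature product separately.

My baseline for the nuclease is the tube with Msh2-Msh6 and no nuclease. I will also request a nuclease tube without Msh2-Msh6, and an extra-PCNA version of the baseline tube, where returning product would confirm suppression.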